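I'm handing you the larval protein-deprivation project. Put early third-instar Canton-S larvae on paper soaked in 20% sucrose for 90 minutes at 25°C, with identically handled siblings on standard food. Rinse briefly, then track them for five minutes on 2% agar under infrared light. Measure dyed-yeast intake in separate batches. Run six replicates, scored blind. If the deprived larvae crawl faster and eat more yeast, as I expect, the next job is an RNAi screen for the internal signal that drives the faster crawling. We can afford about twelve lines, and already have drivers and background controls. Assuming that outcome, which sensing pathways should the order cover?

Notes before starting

Twelve lines buys about six genes at two hairpins each, so I need to know what the larvae are responding to. The natural list is amino acid sensing through Slimfast, TOR and GCN2. Is 90 minutes enough for that? Protein reserves will barely move, but the gut largely turns over on that timescale and these kinases respond quickly, so timing doesn't exclude them. Rinsing and transfer will stir the larvae up, but both groups get that equally.

The sucrose deserves more thought. Twenty percent is about 0.6 molar, roughly twice the osmotic strength of haemolymph. The cuticle should limit water loss, and if a half-milligram larva swallows 50 nanolitres, its overall osmolarity rises by perhaps a tenth at most. That is survivable but potentially detectable. The same guessed intake delivers ten micrograms of sugar, probably several times the circulating pool. Alternatively, larvae on wet paper may barely feed and simply be hungry. Any of these could alter crawling at least as fast as amino acid shortage, and the standard-food comparison separates none of them.

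Does greater yeast intake rescue the protein interpretation? Only weakly. Moist yeast also supplies water and calories, and there is no competing food to show preference. Even a true protein appetite, measured in other batches, wouldn't establish that the same signal drives speed. Both expected results could appear while an order devoted to amino acid sensing missed the cause.

I'll hold the order for one tracking comparison, all on paper: 20% sucrose and roughly isotonic 10% sucrose, each with and without a modest complete amino acid supplement, alongside food controls. If amino acids remove the speeding, I'll cover slimfast, Tor, Gcn2, crc, stunted and methuselah. If dilution removes it, the order goes to sugar and osmotic sensing, including Gr43a, Dh44, AkhR and nanchung. If neither does, general hunger or substrate remains, and ordering would be premature. I'm confident the present design is ambiguous, although protein could still prove the answer.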